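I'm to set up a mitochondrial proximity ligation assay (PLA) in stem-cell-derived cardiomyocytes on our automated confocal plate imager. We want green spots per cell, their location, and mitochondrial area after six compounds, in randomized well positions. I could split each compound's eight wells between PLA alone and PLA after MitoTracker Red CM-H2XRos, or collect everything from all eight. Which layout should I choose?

Plate position effects come to mind first, but randomization keeps those from tracking the compounds.

The second layout buys replication by stacking measurements in each well. That is a bargain only if the reagent for one measurement leaves the others alone; otherwise I just estimate a biased value more precisely.

Here the extra reagent is MitoTracker, and loading it before fixation can cost PLA spots. The reason is unknown, and I can only suspect the same in cardiomyocytes on plates. Still, a compound that changes membrane potential changes dye uptake, and might become a false hit.

I'll split the wells. Four per compound will stay dye-free and supply the counts, with dye-free negative controls alongside. Four will get 500 nM for 30 minutes, for location and area, with area measured by immunofluorescence instead wherever potential shifts. Imaging both halves identically should reveal any loss for each compound, and unless it proves small and uniform, stained wells will stay out of the counts.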